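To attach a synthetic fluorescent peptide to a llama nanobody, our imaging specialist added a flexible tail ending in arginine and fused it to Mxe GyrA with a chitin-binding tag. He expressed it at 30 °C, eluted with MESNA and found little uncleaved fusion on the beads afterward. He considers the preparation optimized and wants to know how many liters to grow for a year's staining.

He should try a tail ending in glycine before scaling up. Spent beads look the same whether the nanobody left during elution or was hydrolyzed off inside the bacteria. Arg, like Lys and Gln, scores well in cleavage tables but can forfeit almost half the fusion before harvest at this temperature. That material cannot ligate. Gly usually holds the loss to roughly a tenth or less, and it thiolyzes better than its reputation suggests.

The evidence for Gly is slim and not every lab agrees, so he should express both versions for six hours at 25 °C and run the harvested cells on a gel without thiols. After dividing each band's intensity by its mass, he can take free intein over the sum of free intein and fusion as the fraction lost.

Next, he should bind each to chitin without thiols and apply 200 mM MESNA in strongly buffered HEPES, pH 7.4, for at least 12 hours at room temperature. After a trial ligation near 1 mM, the yield of conjugate that still binds antigen should set his culture volume.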